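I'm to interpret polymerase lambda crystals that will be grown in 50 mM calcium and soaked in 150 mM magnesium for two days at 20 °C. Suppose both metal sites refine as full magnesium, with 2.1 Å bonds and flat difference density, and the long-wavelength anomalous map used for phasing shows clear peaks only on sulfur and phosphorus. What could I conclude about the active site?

I'd be claiming that a later arrival has displaced an earlier one, and such claims go wrong when the evidence is borrowed from somewhere else. Lambda's catalytic site A can remain about three-quarters calcium after a cold soak, while site B and product formation both suggest success.

For that to fool me, though, calcium would have to be sitting in A unexamined. Here the site has been examined directly. Calcium scatters anomalously more strongly than sulfur or phosphorus at phasing wavelengths, so a map that shows them clearly would reveal a calcium-rich site. The short bonds agree, and also argue against sodium.

I could conclude that both sites hold magnesium, within the precision of the data. I'd keep the ordinary two-magnesium model and finish refinement.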